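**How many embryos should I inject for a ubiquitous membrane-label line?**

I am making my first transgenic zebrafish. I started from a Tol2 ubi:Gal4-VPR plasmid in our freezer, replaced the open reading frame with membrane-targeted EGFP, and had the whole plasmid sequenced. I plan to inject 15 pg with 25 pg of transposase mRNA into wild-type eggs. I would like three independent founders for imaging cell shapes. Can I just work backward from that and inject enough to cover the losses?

**Best answer**

Start by working out how many adults you must screen, because germline transmission sets the size of the whole job. Divide the founders you want by your facility's usual founder rate. If you assume one in five, three founders require 15 adults on average, so aim for 30 to allow for bad luck.

Working backward would break down with the parent plasmid. Gal4-VPR expressed everywhere through Tol2 kills essentially all embryos at that dose, and you would need to change the driver or its expression. That toxicity depends on the expressed protein, however, and you replaced its coding sequence. Your plasmid makes only membrane EGFP, so the standard procedure applies.

1. **Allow for rearing losses.** If you expect three quarters of selected larvae to reach adulthood, 30 adults require 40 larvae.

2. **Convert that to injections.** Divide by the fraction of injected embryos that are healthy and broadly green on day five. Assuming one quarter gives 160, or about 200 with a margin. These fractions are placeholders, so substitute local figures as you get them.

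3. **Inject at the one-cell stage.** Use clean DNA, intact mRNA and a calibrated drop at your planned doses. Spread the injections over about three clutches and keep uninjected siblings from each.

4. **Sort through day five.** Remove dead and deformed embryos, and raise normal larvae with widespread fluorescence. If you fall somewhat short, another injection session is a sensible fix.

5. **Outcross the adults.** Screen about 100 embryos from each, since a mosaic founder may transmit to only a small share of its offspring.

6. **Choose lines by their offspring.** Keep each founder's family separate, and check that membranes are bright and evenly labeled in the tissues you will image. Outcross again and look for about half the progeny being positive, which is consistent with a single insertion locus.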